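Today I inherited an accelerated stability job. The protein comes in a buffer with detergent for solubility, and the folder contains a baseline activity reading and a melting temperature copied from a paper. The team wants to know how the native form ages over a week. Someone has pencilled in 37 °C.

I need the melting curve in our own formulation first, because detergent can move the midpoint itself. Scaffolded wild-type SARS-CoV-2 receptor-binding domain trimers melt near 49 °C without detergent, yet near 37 °C in 0.75% CHAPS. They would be half unfolded at the pencilled temperature and belong around 25 °C. Evidence across proteins is sparse and points both ways, so I cannot borrow that shift. I'll run fluorescence melts with and without our detergent, then incubate 10–12 °C below the formulation's midpoint, before unfolding begins.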